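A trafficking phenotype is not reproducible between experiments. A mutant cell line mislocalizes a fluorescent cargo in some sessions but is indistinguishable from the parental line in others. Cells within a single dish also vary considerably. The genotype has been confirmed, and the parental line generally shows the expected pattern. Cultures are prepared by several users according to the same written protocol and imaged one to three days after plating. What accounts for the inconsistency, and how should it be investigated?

The likeliest cause is culture state. One to three days after plating spans large differences in density, cell contacts and medium exhaustion, all of which affect trafficking. A mutant with little spare capacity may fail only under some of these conditions while the parental line copes. Local crowding would also explain variation within a dish.

Next comes cargo expression, since high levels can saturate a weakened pathway, particularly after transient transfection. Handling differences, such as time since feeding or cooling before imaging, follow. A mixed or adapting mutant population is also possible despite the confirmed genotype.

First, reanalyse existing images blind, plotting a per-cell localization score against total cargo fluorescence and local density, and sorting sessions by user, passage and days since plating. Then have one person plate both lines at roughly 30, 60 and 90 percent final confluence, staggered so that day 1, 2 and 3 cultures are imaged together. Feed two hours beforehand, hold at 37 °C and image randomly chosen fields. Repeat three times, treating each experiment as the replicate.

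If density or timing matters, specify cell number and imaging hour in the protocol. If brightness matters, compare matched expression ranges or use a low-expressing stable reporter. If neither does, have two users prepare cells from one flask side by side, test for mycoplasma, and compare an early-passage vial and independent clones.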